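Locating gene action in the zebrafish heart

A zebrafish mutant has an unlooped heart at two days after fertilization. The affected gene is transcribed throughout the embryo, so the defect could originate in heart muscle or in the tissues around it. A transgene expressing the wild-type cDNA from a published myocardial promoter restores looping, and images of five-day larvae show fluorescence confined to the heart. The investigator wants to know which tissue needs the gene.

First, image a reporter for the exact promoter fragment in whole embryos, covering the entire period when the gene could act, ideally at the rescue construct's copy number. Here that means the stages before and during looping. Specificity can change with age, and brief expression in neighboring tissue could rescue the heart yet vanish by day five. Independent lines share the promoter and cannot exclude this.

If other cells express the reporter, screen for a cleaner driver, check that it starts early enough, and repeat the rescue. Mosaic analysis or cell-specific depletion can also supply confirmation. Until then, describe the result as consistent with myocardial action.

The same reasoning applies in C. elegans, where the nominally excretory promoters pgp-12 and glt-3 also drive reporters in other embryonic tissues. How often this misleads is unknown, but T28H11.8 offers a cleaner promoter. Confirmation by ZF1 degron depletion in worms requires a tag-only, no-driver control, because endogenous ZIF-1 destroys tagged proteins in early somatic cells. Proteins needed that early call for the zif-1(gk117) background.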